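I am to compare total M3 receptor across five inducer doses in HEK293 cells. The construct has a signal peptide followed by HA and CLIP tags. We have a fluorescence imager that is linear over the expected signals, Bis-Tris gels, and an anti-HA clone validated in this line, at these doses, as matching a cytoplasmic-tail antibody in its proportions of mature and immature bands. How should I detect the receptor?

Saturation at the top dose is the obvious worry, but the imager's range covers it. More interesting is that I would be asking one antibody to add up differently processed molecules. That goes wrong when some versions bind poorly and so vanish from the count. With this tag arrangement, anti-HA can overlook the mature, N-glycosylated majority, making anti-SNAP/CLIP necessary.

Such an error requires unequal recognition, however. If our clone neglected mature receptor, its band proportions would differ from those seen through the opposite end of the protein. They match, in the very cells and conditions I will use.

I will therefore use our anti-HA as usual, subtract background, sum both receptor bands, and divide by the loading signal at each dose.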